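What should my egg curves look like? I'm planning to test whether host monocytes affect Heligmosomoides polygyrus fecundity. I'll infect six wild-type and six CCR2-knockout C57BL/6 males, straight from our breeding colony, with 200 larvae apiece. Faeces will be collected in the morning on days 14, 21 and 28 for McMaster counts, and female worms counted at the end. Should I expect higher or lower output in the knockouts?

All your measurements come after a destructive stage of the infection, and one set of hosts is short of cells that attend to damaged tissue. A defect chosen for its possible effect on a parasite can also make that stage unbearable for the host. The experiment then becomes a survival test before any intended data arrive.

Your worms have to tear out of the gut wall before they lay eggs. You might therefore get a wild-type curve and nothing to set against it. If only lightly infected knockouts remain, their low output could be misread as evidence that monocytes support egg laying.

I can't predict fecundity, but unvaccinated CCR2 knockouts can die with intestinal haemorrhage 7–9 days after your dose, well before your first collection. Vaccinated knockouts live and clear the infection, so their good health is no reassurance for naive mice. The evidence is limited, and nobody has established why the bleeding happens.

Run a few knockouts first, having agreed humane endpoints with your vet. Watch closely from day 6 to day 10 for weight loss, pallor, hunching and bloody faeces, and open the intestine of any casualty. If you lose mice, take knockouts and matched wild types on days 5–6 for a larval comparison that doesn't depend on surviving emergence. For eggs, pilot a lower dose, and use it in both genotypes if it is tolerated. Plot survival alongside egg output, and show a lost group as unavailable instead of drawing its curve at zero.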